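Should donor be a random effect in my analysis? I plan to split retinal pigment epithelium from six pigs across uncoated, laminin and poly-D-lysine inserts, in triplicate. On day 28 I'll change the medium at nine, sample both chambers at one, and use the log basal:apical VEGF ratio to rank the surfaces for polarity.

Yes, but your treatment could affect the measurement as well as the property being measured. An error that follows treatment survives averaging, and a good model simply reports it with more confidence.

With only four hours of collection, coated inserts can give flat or inverted VEGF ratios despite correct polarity, possibly because the coating catches basal output. Your model could then declare uncoated inserts significantly better when their cells are no more polarized.

Change the response variable to a localization index, and make VEGF secondary. Stain the membrane marker BEST1 in 10 µm frozen cross-sections, image at about 63×, and calculate (basolateral intensity/area) ÷ (apical intensity/area). Fit the log of that index, with surface fixed and donor random. If the differences lie within donor variation, call a tie and choose on resistance, epithelial morphology and culture success.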